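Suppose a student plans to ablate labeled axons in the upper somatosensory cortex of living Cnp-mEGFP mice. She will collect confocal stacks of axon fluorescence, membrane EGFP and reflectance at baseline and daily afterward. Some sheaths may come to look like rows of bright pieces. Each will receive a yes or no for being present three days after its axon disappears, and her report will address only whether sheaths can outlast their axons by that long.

Question 1. When would the dark spaces between bright pieces threaten a conclusion from images like these?

They matter when the result is remaining length and every apparent gap is deducted. The pieces may be joined by thin, dim membrane, which limited evidence suggests confocal imaging can miss. Undetected membrane would then be booked as lost myelin. Someone measuring length should therefore inspect gaps with more sensitive settings, go on to two-photon if needed, and include any connections.

Question 2. Does this student need to do that extra imaging?

She does not, because her outcome is presence alone. Bright pieces along the original sheath earn a yes whether or not they are connected. If a sheath became so dim that she missed it entirely, she would record a no, which could only understate persistence. Missed membrane cannot create a surviving sheath, so ordinary confocal imaging is right for the claim she wants to make.

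Question 3. How should she collect, score and interpret the data?

At baseline, she should identify EGFP sheaths around the target axons and record their positions against nearby landmarks. After ablation, she should revisit those positions with her usual confocal settings and note the first session at which each axon is absent from its sheath. Three days after that session, she should align the new stack with baseline and look through the slices for EGFP along the original sheath's path, scoring either a continuous sheath or a row of pieces as present.

She should score from EGFP, because reflectance falls most sharply on the first day while the membrane label persists. She can then report the number scored present out of all sheaths that lost their axons. For every yes, she should conclude that the sheath outlasted its axon by at least three days.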